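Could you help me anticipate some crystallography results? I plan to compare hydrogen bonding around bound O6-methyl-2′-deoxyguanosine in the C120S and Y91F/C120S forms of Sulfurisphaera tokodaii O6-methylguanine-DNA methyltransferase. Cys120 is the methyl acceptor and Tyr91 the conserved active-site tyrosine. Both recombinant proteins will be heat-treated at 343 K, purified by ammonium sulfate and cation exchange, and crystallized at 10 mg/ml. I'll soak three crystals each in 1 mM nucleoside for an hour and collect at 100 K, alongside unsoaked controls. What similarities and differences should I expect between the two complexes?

This enzyme holds the damaged base in a pocket with its methyl group facing the acceptor cysteine. Serine is similar in size but a much poorer nucleophile, so both variants should bind the nucleoside with its methyl group intact. In this family, the conserved tyrosine hydroxyl lies near guanine N3, while main-chain groups supply most other hydrogen bonds to the base.

I would therefore expect nearly identical folds and similar base positions, with the methyl group near Ser120 and the backbone contacts to N2 and O6 preserved. The main difference should be at residue 91. C120S should show a Tyr91 hydroxyl-to-N3 hydrogen bond, roughly 2.7–3.2 Å long, which Y91F/C120S cannot make. Phenylalanine should retain most of the ring's packing, although the sugar or nearby waters may shift slightly.

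Losing that bond could weaken binding and lower occupancy at 1 mM, so compare omit maps with your unsoaked controls before interpreting small distance changes. The likeliest result is the same binding mode with one fewer direct hydrogen bond.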